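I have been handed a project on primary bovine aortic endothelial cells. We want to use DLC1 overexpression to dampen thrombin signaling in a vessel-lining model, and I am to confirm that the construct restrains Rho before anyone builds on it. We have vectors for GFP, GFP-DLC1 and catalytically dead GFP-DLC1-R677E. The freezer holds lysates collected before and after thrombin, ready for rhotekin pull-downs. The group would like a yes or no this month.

Those lysates cannot give me a trustworthy no. In primary endothelium, DLC1 can block Rho activation at the basal membrane while total RhoA-GTP stays undiminished. Lysis mixes that pool with everything else, so I could reject a working construct. I need to watch the basal membrane itself.

1. I will coexpress each construct with dT-2xrGBD, a fluorescent sensor that binds endogenous Rho-GTP. Both controls stay in, since R677E can act as a dominant negative.
2. I will seed at matched density on fibronectin-coated glass and use the lowest sensor expression that responds clearly in controls.
3. I will image by total internal reflection fluorescence (TIRF), with focus lock and a fixed angle. This choice matters most, because the sensor moves without getting brighter and I must isolate the basal plane to see it arrive.
4. I will take a frame every 10 seconds, from 3 minutes before thrombin until 12 minutes after.
5. For each footprint, I will divide the background-subtracted mean intensity, F(t), by its prestimulus mean, F0.
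6. I will plot F(t)/F0 and compare constructs at 2 minutes across at least three independent experiments.

Contraction or lifting could fool me, so I will track footprints and check a vehicle addition and an inert membrane marker. My answer is yes if both controls rise, perhaps by about half, while wild-type DLC1 flattens the trace. That expectation rests on few overexpressing cells, so a bovine pilot will set my sample size.

I will still run pull-downs alongside, blotting total RhoA too. Preserved bulk activation with blocked recruitment would support local inhibition, though it would not identify the Rho isoform or prove action at adhesions. Normalizing erases resting differences, so any baseline claim will need separate support, such as stress fiber and phospho-cofilin staining.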